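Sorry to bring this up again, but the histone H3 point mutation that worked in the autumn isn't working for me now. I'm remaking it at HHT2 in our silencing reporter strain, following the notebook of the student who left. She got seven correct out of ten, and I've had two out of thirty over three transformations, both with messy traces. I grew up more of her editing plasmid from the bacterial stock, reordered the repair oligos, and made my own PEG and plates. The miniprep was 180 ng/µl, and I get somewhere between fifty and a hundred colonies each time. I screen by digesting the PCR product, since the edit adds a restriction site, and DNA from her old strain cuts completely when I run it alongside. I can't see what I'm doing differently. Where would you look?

I'd suspect the regrown plasmid first, since a good yield doesn't show that it still cuts. Transform with no DNA, a guideless vector, and her plasmid with and without donor.

1. If her plasmid alone gives about as many colonies as the vector, cutting is failing. Sequence the whole plasmid and prep fresh single colonies, or use her original DNA. If Cas9 is inducible, check your plates' sugar.
2. If it kills but donor adds no colonies, check the oligos against her order, including the PAM change, concentration and annealing. Remake the PEG if vector counts are low too.
3. If the no-DNA plate grows, remake the selective plates.

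Meanwhile, restreak and resequence your two positives with primers that exclude HHT1. They may be mixed colonies containing the clone you need. If Cas9 and the guide each have a GAL1 promoter, also screen small colonies, since recombination between the copies tends to give large, unedited ones.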